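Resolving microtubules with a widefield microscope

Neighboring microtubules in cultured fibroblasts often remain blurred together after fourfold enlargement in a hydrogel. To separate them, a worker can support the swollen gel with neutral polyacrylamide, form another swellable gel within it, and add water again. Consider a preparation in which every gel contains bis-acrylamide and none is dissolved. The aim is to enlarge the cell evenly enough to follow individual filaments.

Between castings, gently agitate the gel for 2.5 hours at 37 °C in water containing only 0.2% ammonium persulfate and 0.2% TEMED. Wash in water for 30 minutes at 37 °C and another 30 at room temperature. The radicals consume vinyl groups left by half-reacted bis-acrylamide. Because these groups belong to the network, rinsing leaves them in place, and the next gel can bond to them. Networks joined this way are expected to swell less freely. The gain is not well quantified, so compare expansion and distortion against an untreated preparation.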